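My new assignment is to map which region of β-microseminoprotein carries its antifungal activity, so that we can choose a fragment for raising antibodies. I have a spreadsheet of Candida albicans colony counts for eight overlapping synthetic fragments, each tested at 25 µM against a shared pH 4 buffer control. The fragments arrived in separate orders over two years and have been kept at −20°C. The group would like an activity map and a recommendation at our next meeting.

Ordinarily I would plot killing against position and pick the peak, but that treats each stock's present condition as a property of its sequence. These peptides can lose activity in the freezer and regain it with EDTA, probably because trace calcium binds them. Acidic buffer without added calcium does not rule this out. The truly active region could appear as a gap, and we would raise antibodies against the wrong fragment.

The map therefore needs new counts.

1. I will put about 10,000 cells in each tube of low-salt pH 4 buffer, with replicates matched for volume and pH.
2. Every fragment will be tested at 25 µM, both as stored and premixed with 25 µM EDTA. One fragment working unaided does not clear the others.
3. All fragments will share a buffer control and an EDTA-only control, which keeps chelator toxicity off the map. Known active peptide with EDTA will confirm the run.
4. After four hours at 37°C, I will plate and count.
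5. Activity as stored is 100 × (1 − peptide colonies / buffer colonies). Recoverable activity is 100 × (1 − premix colonies / EDTA-only colonies).
6. Fragments that remain inactive get a repeat with 50 µM EDTA, against that concentration alone.
7. For rescued fragments, I will add 0.5 mM calcium chloride to one premix tube and 0.5 mM magnesium chloride to another. Losing activity only with calcium supports my explanation.

I will base the recommendation on recoverable activity and show the as-stored values beside it. Correcting the old counts for age is not an option, because the rate of loss is unknown.

The evidence for recovery is only qualitative, and EDTA cannot mend degraded material. If our choice turns on a close ranking or an old fragment that stays negative, I will have those sequences made fresh and tested before we order antibodies.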